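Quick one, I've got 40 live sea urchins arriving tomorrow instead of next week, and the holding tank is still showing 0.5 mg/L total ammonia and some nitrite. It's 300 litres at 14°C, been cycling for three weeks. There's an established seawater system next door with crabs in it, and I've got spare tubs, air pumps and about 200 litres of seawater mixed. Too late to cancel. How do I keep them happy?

Borrow mature filter media from the crab system today, provided it's healthy and has never had copper treatment. Keep it wet, and take no more than a quarter.

- Stop any ammonia dosing, change half the water and mix more seawater tonight.
- Match temperature and salinity, acclimate over 30 to 60 minutes and discard the shipping water.
- Aerate well and don't feed for several days.
- Test twice daily, changing 30 to 50% if total ammonia exceeds 0.25 mg/L.

If ammonia persists tomorrow, use aerated tubs at 14°C with daily water changes, or crab-proof baskets next door if conditions match. Isolate any urchin that spawns or drops spines straight away, since spawning spreads and fouls the water.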